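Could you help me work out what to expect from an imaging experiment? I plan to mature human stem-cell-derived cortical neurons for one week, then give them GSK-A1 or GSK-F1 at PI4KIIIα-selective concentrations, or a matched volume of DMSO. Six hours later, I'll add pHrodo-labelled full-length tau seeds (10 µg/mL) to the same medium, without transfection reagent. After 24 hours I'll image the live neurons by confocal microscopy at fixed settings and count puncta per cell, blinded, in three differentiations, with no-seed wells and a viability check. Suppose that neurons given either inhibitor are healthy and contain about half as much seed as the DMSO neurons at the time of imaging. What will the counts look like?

A pHrodo punctum is an acidic compartment holding enough labelled tau to cross the detection threshold, so the count depends on acidity and packaging as well as on seed content.

The inhibitors could lower counts further by depleting or neutralising those compartments. A shift from about pH 5 to pH 6 or above would dim the dye appreciably. However, PI4KIIIα mainly supplies PI4P at the plasma membrane, whereas endosomal PI4P comes largely from type II kinases and acidification is driven by the V-ATPase. Such a large shift is unlikely in healthy neurons at selective concentrations.

Supply and timing are also adequate. Tau at 10 µg/mL is about 0.2 µM in monomer units, or roughly 10¹¹ to 10¹² seeds per mL at 100 to 1,000 monomers each. That gives something like a million seeds per neuron, so exhaustion is unlikely. Delivery to acidic compartments takes minutes to a few hours, well short of 24 hours.

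The more credible limitation is saturation of the count. A neuron has roughly tens to hundreds of acidic compartments, and each can hold several seeds, so halving the load could dim puncta without removing them. For the effect to vanish, however, nearly all control puncta would have to exceed twice the threshold. Variable seed sizes and continuing uptake should instead give a broad brightness distribution with many faint objects. As a rough illustration, with a typical spread of threefold around the median, halving the load halves the count if half the loaded compartments were initially detectable, and lowers it by a third if three quarters were.

Both inhibitors should therefore give clearly fewer puncta per cell, roughly half the DMSO count or somewhat above, with no-seed wells near zero. Integrated pHrodo intensity per cell from the same images would reveal whether shared compartments make the counts understate the reduction.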